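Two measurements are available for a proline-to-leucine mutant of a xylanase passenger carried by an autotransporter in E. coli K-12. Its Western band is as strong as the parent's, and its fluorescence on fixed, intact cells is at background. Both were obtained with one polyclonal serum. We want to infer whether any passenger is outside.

The usual inference equates darkness with failed export, which assumes unchanged antibody recognition. Roughly, staining = amount × fraction exported × epitope accessibility. A denaturing Western constrains only amount. Either remaining factor could be zero, since one substitution can apparently hide the folded protein's epitopes, though how often is unknown.

We therefore need a measurement without that last factor. Digest intact, unfixed cells with proteinase K, sparing a protease-sensitive periplasmic control, then blot beside untreated cells. Band loss demonstrates export. Protection indicates a defect only if permeabilization allows digestion and both surface tag staining and shedding are absent.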